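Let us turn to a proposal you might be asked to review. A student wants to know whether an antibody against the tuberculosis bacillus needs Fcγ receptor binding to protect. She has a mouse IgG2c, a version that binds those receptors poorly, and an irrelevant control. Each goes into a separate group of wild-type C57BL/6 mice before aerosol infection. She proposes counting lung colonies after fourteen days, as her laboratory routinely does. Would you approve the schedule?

You should. Some of you heard "Fcγ receptor" and wanted to add a week, so let us recall where that instinct belongs. When a mouse's own receptors have been replaced with human ones, its lung burden can lag behind that of a wild-type animal at two weeks, even with no antibody given. By around four weeks the two are similar. Low early counts may squeeze the range in which you can see protection. When testing human IgG in those animals, you would provisionally read at three weeks and top up the antibody midway.

Now look at what she has engineered. The change is in the injected protein, and every recipient is an ordinary C57BL/6 mouse. Her controls should follow the familiar course, for which fourteen days is a workable endpoint.

So she goes ahead. She infects the groups together, harvests on day 14, and makes the routine check that control counts comfortably exceed the detection limit. Then she compares log10 counts, testing each version against the control and the two versions directly against each other.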